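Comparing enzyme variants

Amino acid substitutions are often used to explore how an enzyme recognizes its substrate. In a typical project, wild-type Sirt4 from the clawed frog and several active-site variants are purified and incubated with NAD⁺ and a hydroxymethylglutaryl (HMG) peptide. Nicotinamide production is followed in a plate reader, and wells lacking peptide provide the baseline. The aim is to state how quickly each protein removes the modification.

These slopes measure NAD⁺ cleavage, which can considerably outrun deacylation. Bound HMG peptide encourages Sirt4 to hydrolyze NAD⁺ and often emerges still modified. Roughly two nicotinamides in five correspond to product, making uncorrected rates about 2.5 times too high. Baseline wells lack the trigger and cannot reveal this.

Calibrate every protein separately, since a substitution might alter the proportion. While recording nicotinamide, take samples at the beginning and end of the interval into an equal volume of 0.5% trifluoroacetic acid. Determine both peptide forms by LC-MS with standards, and verify that substrate loss equals product gain. Then calculate:

f = product formed / baseline-corrected nicotinamide

deacylation rate = f × nicotinamide release rate

Scale kcat and kcat/KM likewise, once f has proved constant over time and substrate concentration. Wild-type enzyme with acetyl peptide should give f close to 1. This tests calibration and recovery, but does not validate the HMG reaction.

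An assumed f of 0.4 is adequate for planning. It is not well established, however, and conclusions about variants require measured values.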